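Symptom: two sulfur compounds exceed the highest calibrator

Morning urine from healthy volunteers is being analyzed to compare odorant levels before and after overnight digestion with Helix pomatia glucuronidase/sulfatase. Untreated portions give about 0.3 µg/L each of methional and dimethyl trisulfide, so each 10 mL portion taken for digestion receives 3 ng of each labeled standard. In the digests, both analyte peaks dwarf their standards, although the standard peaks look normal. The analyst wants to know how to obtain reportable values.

The likely cause is underspiking. Carrying over the untreated concentration seems reasonable for compounds with no obvious conjugation site, but expect digestion to raise methional roughly tenfold and dimethyl trisulfide roughly fifteenfold. Diluting the extract will not help, because the analyte-to-standard ratio stays the same.

Digest new portions and prepare a dedicated standard mixture, using untreated concentration × urine volume × expected rise. Here, methional needs 0.3 ng/mL × 10 mL × 10, or 30 ng, and the trisulfide needs 45 ng. Add these once incubation ends. Review the other targets too, since β-damascenone can climb about thirtyfold.

These multipliers are only loosely established. Test them on a few volunteers' samples, correct the amounts toward 1:1, and accept ratios from 1:5 to 5:1. Some individuals will still need repeats.

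Inspect the digests for new coeluting peaks. If contamination remains a concern, incubate enzyme in buffered water, urine without enzyme, and a digest with azide to suppress bacteria. Record a confirmed increase as material released or formed during treatment, as it does not establish that a glucuronide was present.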